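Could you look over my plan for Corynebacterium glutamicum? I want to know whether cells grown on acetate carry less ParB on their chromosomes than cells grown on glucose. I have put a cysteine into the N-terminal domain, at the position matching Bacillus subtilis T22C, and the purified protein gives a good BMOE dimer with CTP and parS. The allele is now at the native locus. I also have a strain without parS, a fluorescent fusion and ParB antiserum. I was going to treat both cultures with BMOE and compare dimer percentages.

Most people would start with that gel, because it works so well on purified protein. However, it reports how much ParB has a closed gate at that moment, and a state needed for loading need not persist afterwards.

In B. subtilis cells, the T22C dimer is barely detectable even with every parS site present and ParB concentrated in bright foci. Hydrolysis presumably outpaces closure, leaving much of the localized protein open. Blocking hydrolysis strengthens the band, but clamps then close largely without parS. Your homolog needs its own test, so base the comparison on a direct measurement.

1. Grow hydrolysis-proficient, untagged strains with and without parS on each carbon source, in independent replicates.
2. Fix with formaldehyde, shear the chromatin, save an input sample and immunoprecipitate with your antiserum. Tags can reduce enrichment.
3. Run qPCR at each parS site, its flanks and a distant locus. With efficient primers, percent recovery is 100 × f × 2^(Ct input − Ct IP), where f is the amount of chromatin in the input divided by that used for the IP.
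4. Subtract recovery in the strain without parS, grown on the same medium.
5. For totals, sequence the IP and input, ideally with a spike-in. Set windows from the observed profiles and integrate background-subtracted signal across each entire enriched region, since peak height mixes amount with spreading. Report relative occupancy.
6. Check the result by imaging the fraction of fluorescent ParB in foci.

If you also want to know the gate's conformation, first cross-link cells with all parS sites and with none. Include a C-terminal reporter equivalent to B. subtilis E279C to confirm that the chemistry worked. Only go on to other conditions if those extremes separate, and do not read a faint dimer as an empty chromosome.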